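Dear student,

An RNA hairpin against a jellyfish gene has nothing to silence in an ordinary fly. Yet a targetless hairpin, expressed in neurons, can turn on the fuel sensor AMPK, possibly by occupying the silencing machinery. Beside flies expressing no hairpin, an irrelevant knockdown can thus resemble a discovery.

Something similar troubles work on daily rhythms. Extra protein in a fly's clock cells can redistribute its activity between day and night, even when that protein is merely firefly luciferase. The cost of production is a possible reason. In each case, the usual control is spared the whole imposition. That brings me to your plan.

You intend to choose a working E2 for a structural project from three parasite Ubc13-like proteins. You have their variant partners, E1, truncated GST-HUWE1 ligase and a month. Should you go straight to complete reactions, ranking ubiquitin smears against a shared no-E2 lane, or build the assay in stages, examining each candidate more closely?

Your shared lane lacks everything a candidate brings, including surfaces that other proteins can touch. Whatever those contribute will be scored as catalysis. That lane is your hairpin-free fly, and you have no equivalent of luciferase. You could end up crystallising an inactive protein, because this ligase can produce a smear with an E2 variant that has no catalytic cysteine, even when the no-E2 lane is spotless. The observation is isolated and unexplained, but it justifies taking the staged route.

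Begin without ligase or partners. Mix 2.5 µM candidate, 300 nM E1, 20 µM ubiquitin and 5 mM ATP in magnesium buffer for up to ten minutes, and seek a reduction-sensitive band 8.5 kDa higher. Next compare each candidate with an equal amount of its own folded cysteine-to-alanine mutant. An unrelated protein suits the flies, but would lack the E2's binding surfaces. Choose a candidate that charges and whose smear needs its cysteine. Discard none until you have run ligase assays with and without its partner and looked for monoubiquitination and free chains.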